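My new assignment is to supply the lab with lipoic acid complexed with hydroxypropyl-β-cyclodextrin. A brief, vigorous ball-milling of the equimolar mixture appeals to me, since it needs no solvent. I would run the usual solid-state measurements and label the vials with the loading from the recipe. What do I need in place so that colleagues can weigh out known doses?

I need a measured content on that label. At 30 Hz for 10 to 20 minutes, milling can yield powder missing approximately a third of its drug, yet passing for a good complex in routine characterization. Everyone trusting my recipe would then underdose. Degradation and sticking inside the jar are both only candidate explanations, but I can choose a route without settling that. Almost no lipoic acid is lost on spray-drying. I will use the dryer, quantify several dissolved samples by HPLC before anyone doses, and hand out light-protected vials.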